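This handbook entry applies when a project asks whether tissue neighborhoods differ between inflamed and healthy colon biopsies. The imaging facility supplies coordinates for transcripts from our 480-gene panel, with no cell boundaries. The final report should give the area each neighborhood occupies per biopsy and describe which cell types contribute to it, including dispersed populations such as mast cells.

1. Build grids of 10, 20, 30, 40, 60 and 90 µm, excluding bins below five transcripts. Do not default to cell diameter, because sparse bins can yield single-gene signals that degrade neighborhood clustering.
2. Normalize all genes with sctransform and run independent component analysis with about 100 components. It separates mixed sources, so dispersed cells remain recoverable in multicellular bins.
3. Turn each component's most extreme weight positive and require kurtosis above 3 to retain heavy-tailed signals.
4. Count each component's genes with loadings at least three standard deviations from its mean. Graph the proportions with one gene and with up to three against width. This is the decisive check, because it reveals where signatures fragment.
5. Select a width well clear of the upturn that still resolves the mucosal structures you need. Try 40 µm first, but trust the graph, since the limit probably varies with tissue and panel.
6. Confirm coherent markers for dispersed types, merge duplicates and remove artifacts, because clusters inherit these faults.
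7. Cluster the bins on retained components and total their areas. Read cell types from component weights, since clusters can mix them.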